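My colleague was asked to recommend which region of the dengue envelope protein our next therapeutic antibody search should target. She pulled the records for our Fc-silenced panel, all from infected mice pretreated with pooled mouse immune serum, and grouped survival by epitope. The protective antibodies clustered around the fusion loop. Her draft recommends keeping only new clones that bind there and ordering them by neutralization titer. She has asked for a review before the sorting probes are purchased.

This recommendation could exclude whole epitope classes that would protect against human antibodies. Rescue seems to involve competition with the enhancing serum, so her map may partly describe the mouse repertoire. Buying probes now would build that bias into every future clone.

She should first repeat the comparison, failures included, using separate sera from two or more people with a primary infection by another serotype. After piloting each dose, she should give serum the day before sublethal challenge and antibody the day after. Nonimmune serum, a nonbinding Fc-silenced antibody and a proven protector provide the controls. An epitope should lose its place only if its antibodies also fail there.

For prioritizing new clones, neutralization is useful mainly within one epitope class. Between classes, she should use K562 cells with each donor's serum at peak enhancement, dividing the percentage infected with the clone by the percentage without it. Lower ratios are more promising. Support for this predictor is limited, so she should check it against survival with the same serum before relying on it.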